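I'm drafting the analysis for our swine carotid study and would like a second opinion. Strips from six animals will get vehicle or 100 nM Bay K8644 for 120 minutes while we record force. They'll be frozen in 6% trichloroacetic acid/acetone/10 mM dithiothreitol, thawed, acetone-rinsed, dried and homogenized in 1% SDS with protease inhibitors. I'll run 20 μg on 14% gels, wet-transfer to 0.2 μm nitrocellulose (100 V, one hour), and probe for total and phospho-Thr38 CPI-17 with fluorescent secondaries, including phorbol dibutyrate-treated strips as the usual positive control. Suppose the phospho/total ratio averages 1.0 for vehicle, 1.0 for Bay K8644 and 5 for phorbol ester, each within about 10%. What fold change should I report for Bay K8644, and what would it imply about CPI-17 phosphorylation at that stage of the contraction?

Picture a CPI-17 molecule in your strip. For two hours, kinases and phosphatases set the state of its Thr38. It could gain phosphate during the first minutes of calcium entry and lose it later, so your sample captures only the balance at 120 minutes, which is the stage you are asking about.

Could it lose that phosphate after collection? Freezing stops turnover, and trichloroacetic acid in acetone denatures the phosphatases as the tissue thaws. Drying and SDS give them little chance to recover, so omitting phosphatase inhibitors should matter little. Losses large enough to erase a real response are also hard to reconcile with the fivefold phorbol signal surviving identical handling.

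At about 17 kDa, the molecule could pass through the membrane during transfer, but 0.2 μm nitrocellulose is appropriate, and modest losses should affect both forms similarly and largely cancel in the ratio.

Report a 1.0-fold change, with its confidence interval from the six animals, alongside the fivefold positive control. Bay K8644 produced no detectable net increase in Thr38 phosphorylation at 120 minutes, so any force you record then is being maintained without a measurable rise above basal CPI-17 phosphorylation. This leaves open an early transient, a change of roughly 10–20%, or a role for the basal phosphorylation itself.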